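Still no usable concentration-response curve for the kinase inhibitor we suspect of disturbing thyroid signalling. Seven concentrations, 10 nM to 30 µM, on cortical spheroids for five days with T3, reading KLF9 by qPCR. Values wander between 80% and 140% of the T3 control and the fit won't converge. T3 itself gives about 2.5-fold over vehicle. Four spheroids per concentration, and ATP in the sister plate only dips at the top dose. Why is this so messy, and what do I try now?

Most likely you're fitting noise around a flat response. With 2.5-fold induction, vehicle sits at 40% of the T3 control, so your whole window is only 1.3 cycles. Your scatter spans 0.8 cycles, which spheroid and qPCR variation can easily produce. The compound may simply be inactive here.

Two things could hide a real effect. Saturating T3 would mask competitive inhibition, so run a T3 curve in T3-free base medium and use the EC50 to EC80. Five days of kinase inhibition can also shift cell composition and reference genes, so shorten exposure to 24 hours. First check your existing raw Cts: references drifting with dose suggest a normalisation problem, while technical replicates more than about 0.3 cycles apart implicate the qPCR.

Try HR on your leftover cDNA too, as it may give a wider window and KLF9 also responds to glucocorticoids and stress.

Next, test four concentrations up to 10 µM, dropping the dose that lowered ATP. Use six replicates, each pooling three size-matched spheroids, with matched DMSO and two stable references. Include compound without T3, and an antagonist such as NH-3.

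If the antagonist works and your compound stays flat across three batches, report no effect on these transcripts over that range without fitting a curve. If the window stays narrow, use a thyroid receptor reporter assay. Both readouts can miss transport or deiodinase inhibition, which needn't lower expression. To check for that, look for reduced T3 depletion from the medium over 48 hours, with spheroid-free wells and iopanoic acid as controls.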